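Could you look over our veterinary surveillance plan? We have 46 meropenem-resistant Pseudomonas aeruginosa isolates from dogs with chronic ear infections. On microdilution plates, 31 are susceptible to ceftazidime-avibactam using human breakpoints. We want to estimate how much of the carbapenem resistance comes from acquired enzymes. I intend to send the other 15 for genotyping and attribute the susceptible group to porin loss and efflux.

Genotype all 46, since your filter could discard metallo-β-lactamase (MBL) producers. Although avibactam does not inhibit MBLs, they depend on zinc, and some producers look susceptible in ordinary broth.

1. Include NDM, VIM and IMP in your carbapenemase PCR panel.
2. Divide the number of susceptible MBL carriers by the number of all MBL carriers. Allow for a few percent to a tenth in this species, but collections differ, and yours may fall outside that range.
3. Check susceptible carriers for activity by meropenem inactivation with and without 5 mM EDTA. If the plain test is positive, a zone at least 5 mm wider with EDTA supports an MBL. Sequence the gene in inactive isolates, as it may be broken.
4. For active isolates, repeat MICs in replicate without added zinc and with several zinc sulfate additions spanning 0.07–0.17 mM. Include control strains and growth controls.

Evidence for supplementation is thin, and an unchanged MIC does not exclude an MBL. Use only the standard-medium MICs in your surveillance report.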